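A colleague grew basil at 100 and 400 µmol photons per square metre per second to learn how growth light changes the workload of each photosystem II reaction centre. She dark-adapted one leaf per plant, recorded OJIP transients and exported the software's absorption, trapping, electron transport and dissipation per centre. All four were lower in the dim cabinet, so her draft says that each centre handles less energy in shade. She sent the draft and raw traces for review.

The conclusion needs a connectivity check first. The software derives trapping from the initial fluorescence slope, assuming that photosystem II units work independently. When closed centres pass excitation to open neighbours, the early rise flattens and all four fluxes are underestimated. Dim-grown leaves can be better connected, which alone could produce her pattern.

She should reanalyse every trace as follows.

1. Read F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and the maximum Fm. Keep F50 as the origin, because the constants depend on it.

2. Calculate φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50).

3. Obtain the standard fluxes: TR/RC = M0/VJ, ABS/RC = (TR/RC)/φ, ET/RC = (TR/RC)(1 − VJ) and DI/RC = ABS/RC − TR/RC.

4. Find the observed early rise, W = (F100 − F50)/(FJ − F50), and its unconnected expectation, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

5. Calculate curvature, C = (WE − W)/[VJ × W × (1 − WE)], and connectivity, p = C/(C + VJ). A sigmoidal rise gives W below WE and p between zero and one. Inspect negative or extreme values, since C needs reliable readings at 50–100 µs.

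6. Multiply all four fluxes by that trace's own 1 + C. Compare p and corrected fluxes between cabinets, and report the uncorrected comparison alongside.

What matters most is whether C differs between cabinets. Similar values merely rescale everything. With VJ near 0.5, however, p values of 0.5 and 0.3 imply multipliers of about 1.5 and 1.2, shifting the group ratio by roughly a quarter.

If a difference disappears or reverses, she should state that it depends on the connectivity model and check which version agrees with chlorophyll content and CO₂ gain per absorbed photon. Corrected values remain model estimates, because support comes from few species and the cause of the curvature is debated.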